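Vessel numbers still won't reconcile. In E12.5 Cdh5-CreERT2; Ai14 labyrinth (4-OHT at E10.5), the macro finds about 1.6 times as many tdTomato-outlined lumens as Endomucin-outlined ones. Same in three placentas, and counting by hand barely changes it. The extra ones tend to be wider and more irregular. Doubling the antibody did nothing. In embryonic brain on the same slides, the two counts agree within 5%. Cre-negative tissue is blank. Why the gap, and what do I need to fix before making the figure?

The extra lumens are most likely maternal blood spaces, which are wider and more irregular than fetal capillaries and lined by labeled trophoblast. An E10.5 pulse with this driver labels sinusoidal giant cells and the maternal-facing syncytium (SynT-I, MCT1-positive), probably because they express Cdh5, but spares the fetal-facing layer (SynT-II, MCT4-positive). So tdTomato outlines both circulations. Bright neighboring capillaries can add to the effect. The other candidate is fetal arterial branches, which have little Endomucin. Your brain counts argue against a general staining problem.

Trophoblast labeling may not explain the whole gap, so check about 30 extra lumens with DAPI and transmitted light. At E12.5, many fetal red cells are large and nucleated, whereas maternal ones are small and anucleate. Then stain neighboring sections for ERG (endothelial nuclei) and for MCT1 with MCT4, and take thin, unsaturated confocal slices. Expect an unlabeled MCT4 band between red trophoblast and red endothelium.

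If the lumens are ringed by MCT1, exclude them in the macro. Where the trophoblast itself is red, report that recombination, since it matters for any knockout. If they have fetal blood and an ERG-positive lining, Endomucin is undercounting, so add CD31. Should the walls remain ambiguous, perfuse fluorescent lectin through the umbilical vessels of a fresh placenta.

For the figure, define fetal vessels independently of tdTomato, report the percentage labeled per placenta, and include an inset identifying both circulations.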